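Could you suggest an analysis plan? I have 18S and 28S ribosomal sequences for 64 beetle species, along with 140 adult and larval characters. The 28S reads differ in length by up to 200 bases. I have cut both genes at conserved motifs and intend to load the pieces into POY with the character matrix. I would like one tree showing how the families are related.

Fix every position whose homology secondary structure establishes, and let POY align only the remainder. POY chooses alignment and tree together, so bases in wholly unaligned pieces can slide to suit your anatomical characters. That hides molecular disagreement even under equal costs.

1. Align to structural templates within families, then across them, confirming stems by compensatory substitutions.
2. Load the confident regions as prealigned, retaining gaps as a fifth state.
3. Load each ambiguous region as its own unaligned fragment, joining variable stem tips to their terminal loops.
4. Keep non-homologous helices in separate fragments. Score each helix's presence as one character, and exclude bases of novel helices without counterparts.
5. Search everything together with equal costs and morphology weighted one, and report Bremer support.

Evidence for this approach is limited and concerns stability rather than accuracy, and any structural misalignment becomes permanent. Therefore, also run fixed sites, all molecules and morphology separately, plus your original plan. Distrust any combined result in which a strong molecular clade disappears while the implied alignment changes.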